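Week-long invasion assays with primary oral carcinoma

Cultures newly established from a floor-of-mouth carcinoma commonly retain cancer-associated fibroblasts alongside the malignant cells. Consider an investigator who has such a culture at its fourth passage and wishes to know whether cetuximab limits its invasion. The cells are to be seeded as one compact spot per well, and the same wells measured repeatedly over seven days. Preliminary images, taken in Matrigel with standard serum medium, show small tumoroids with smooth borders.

The matrix should be selected for durability and the medium for its ability to promote invasion. Collagen I seems the natural additive, but it provokes the resident fibroblasts into contracting the matrix, which typically fails after about five days. The resulting loss of area resembles a drug response.

Each well of a 96-well plate therefore receives 30 µL of collagen I-free Matrigel at 4 mg/mL. After two hours, 5,000 cells in 5 µL are placed on its surface. They are fed one part complete Endothelial Cell Growth Medium 2 to one part fibroblast-conditioned medium. The latter is DMEM/F12 with 10% fetal bovine serum, taken from 80–90% confluent cancer-associated fibroblasts, centrifuged, filtered at 0.22 µm and banked at −80°C.

Treated and untreated spots are compared by area and by complexity, defined as perimeter²/(4π × area). Staining for E-cadherin and vimentin establishes that both populations survived.

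Because the supporting evidence is narrow and largely qualitative, untreated wells of every new isolate should be observed for retraction throughout the assay. Longer experiments require separate validation.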